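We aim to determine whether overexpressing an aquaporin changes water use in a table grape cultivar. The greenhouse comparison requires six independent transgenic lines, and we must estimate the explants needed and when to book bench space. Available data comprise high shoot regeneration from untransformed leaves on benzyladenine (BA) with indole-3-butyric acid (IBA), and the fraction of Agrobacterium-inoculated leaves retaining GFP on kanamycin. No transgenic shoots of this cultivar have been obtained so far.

We will first establish which medium produces shoots from inoculated leaves under selection, varying both the auxin and its concentration. Multiplying ordinary regeneration by GFP retention would assume that transformed cells respond like untreated ones, and could forecast many lines where none will appear.

Indole-3-acetic acid (IAA) and IBA will each be tested at 0.1 mg/L intervals from 0.1 to 0.5, with BA at 0.5 mg/L intervals from 1.5 to 3.0. If leaves are scarce, priority goes to 2.5 mg/L BA with 0.4 mg/L IAA, adjacent doses and the existing medium. That optimum is tentative and may not transfer between cultivars. Assignments will remain unchanged from preculture through shoot formation, with 150 explants each over at least four plates and several batches.

The primary outcome will be independent GFP-positive shoots per inoculated explant. Production will then be sized as six divided by the best medium's yield of rooted, molecularly confirmed plants. Even an optimistic 2% implies 300 explants on average, so we will budget more. Bench space will be booked once confirmed lines are rooting.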